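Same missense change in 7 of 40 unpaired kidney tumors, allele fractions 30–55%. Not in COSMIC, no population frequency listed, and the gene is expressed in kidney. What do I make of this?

It's most likely an inherited variant that your annotation missed or a recurrent artifact. A real hotspot in 18% of kidney tumors would almost certainly be in COSMIC, and expression in kidney adds little evidence.

Start by searching the position directly in the current gnomAD browser, in both exomes and genomes, using the right build and including filtered variants. Even a common allele can have a blank frequency because of an old release, poor coverage, a failed filter or an annotation mismatch. Check whether the carriers share an underrepresented ancestry, too, and search any matching population panel. If it's common and passes quality filters, treat it as germline and reannotate your whole call set, since others probably slipped through.

Otherwise, view the site in IGV in the seven carriers and several noncarriers. At those fractions, the likeliest artifact is mismapping from a paralog or pseudogene. Look for low mapping quality, unusually high depth and other mismatches on the same reads, and BLAT a few of them. A nearby indel, strand bias, traces in noncarriers or all seven sharing a batch would also suggest a technical cause. If so, exclude the site and use a panel of normals processed the same way.

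If the reads look clean, fractions that stay near 50% in impure tumors favor germline, while fractions that track purity favor somatic, although copy number changes blur this.

The deciding experiment is Sanger sequencing of tumor and normal DNA from two or three carriers, using primers unique to the locus. Nephrectomy cases usually have a block of uninvolved kidney, so ask pathology. A variant present in both is germline, and one absent from both is an artifact. If it's only in the tumors, test all seven and look for it in the TCGA kidney reads before starting functional work.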